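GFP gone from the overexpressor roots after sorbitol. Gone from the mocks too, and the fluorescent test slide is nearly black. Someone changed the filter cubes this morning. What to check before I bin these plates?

Keep the plates. A nearly black test slide puts the fault in the microscope, most likely a wrong or badly seated cube after this morning's change.

Put the slide back on at low magnification with your usual settings and look for blue light on it, without looking into the beam. If the light is another colour, the wrong cube is in position, and the turret labels or software may no longer match. GFP needs roughly 470 nm excitation, a 495 nm dichroic and 525 nm emission. Ask whoever swapped them what went where.

If there is no light, check that the cube and turret have clicked home, the shutter and any UV shield slider are open, the lamp is on, and no neutral density filter or diaphragm is cutting the beam. Some stands also have a cover interlock.

If the light is blue, try the eyepieces. A bright slide there means the camera port or exposure is wrong, while a dark one suggests the wrong emission filter.

Once the slide looks normal, image a mock root, then the treated ones at identical settings, mounted in their own sorbitol concentration so they don't rehydrate. If the timepoint can't wait, borrow another microscope or fix a few roots in 4% paraformaldehyde in PBS for 30 minutes.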